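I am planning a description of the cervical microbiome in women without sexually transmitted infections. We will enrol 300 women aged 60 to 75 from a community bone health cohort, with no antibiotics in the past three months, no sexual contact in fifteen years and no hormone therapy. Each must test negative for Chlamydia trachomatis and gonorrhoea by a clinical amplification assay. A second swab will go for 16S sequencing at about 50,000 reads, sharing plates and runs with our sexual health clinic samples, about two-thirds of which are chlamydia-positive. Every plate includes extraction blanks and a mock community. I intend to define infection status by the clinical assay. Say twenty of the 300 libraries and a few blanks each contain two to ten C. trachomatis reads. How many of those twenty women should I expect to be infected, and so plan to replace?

Your women have very little chance of being infected even before you test them. Untreated cervical chlamydia usually clears within months to a few years, and they report no sexual contact for fifteen. A history can be wrong, but each woman must also pass a clinical amplification assay, which is generally much more sensitive for this organism than a 16S survey.

Could that assay miss something the second swab catches? Swabs do vary, and rare variants escape particular assays. But recent antibiotics will not be suppressing the load, and a miss requires an infection in the first place. Even if you generously assumed that one in a hundred such women was infected and that the assay missed a tenth of them, you would enrol about 0.3 infected women among all 300.

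Now think about what sits beside their samples. Two-thirds of the clinic specimens are positive, and some will carry abundant chlamydial DNA. A little can reach neighbouring wells during extraction or amplification, and a few reads can be assigned the wrong index during sequencing. Two to ten reads in 50,000 is 0.004% to 0.02%, a level those processes readily produce. Your blanks show the same counts with no patient material added at all. So the reads may well be real C. trachomatis sequence, while almost certainly belonging to clinic patients.

Such traces would barely alter your description of the main cervical taxa, although the blanks should inform how you read any rare organism. Replacing the women would cost twenty recruitments, and their replacements would face the same stray reads on the same runs. You might also preferentially remove women with little bacterial DNA, in whom contamination shows most easily, and so distort the population you want to describe.

I would expect none of the twenty to be infected, and I am confident of that, though a single case is not impossible. Keep the clinical assay as your definition, report the trace reads alongside the blanks, and plan no replacements.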